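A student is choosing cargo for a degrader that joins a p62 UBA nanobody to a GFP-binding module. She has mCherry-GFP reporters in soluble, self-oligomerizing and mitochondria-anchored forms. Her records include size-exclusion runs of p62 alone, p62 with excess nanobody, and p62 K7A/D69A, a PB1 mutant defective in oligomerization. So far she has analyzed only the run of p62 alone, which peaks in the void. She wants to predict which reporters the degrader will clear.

Question 1. What should she establish before predicting anything?

She should establish whether nanobody-bound p62 remains assembled. The distance between UBA and PB1 does not settle this, because a UBA nanobody can disrupt the oligomers. She should overlay all three traces. Movement from the void toward the mutant indicates disassembly, provided gels show full-length p62 in those later fractions.

Question 2. If p62 moves there, which reporters are promising?

The mitochondrial and self-oligomerizing reporters are the best candidates. Capture by autophagy requires many LC3-interacting motifs close together. Once p62 stops supplying that density, the cargo must supply it. The soluble reporter will probably persist, and modest multimerization may not rescue it.

Question 3. How can she test this prediction?

She should score red-only puncta and protein loss for each reporter, using p62 fused directly to the GFP binder as a positive control, and confirm dependence on p62 and ATG5. Testing matters because the pattern rests on one nanobody and the necessary density is unknown. If only the direct fusion clears soluble cargo, she should seek a binder that preserves oligomers.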